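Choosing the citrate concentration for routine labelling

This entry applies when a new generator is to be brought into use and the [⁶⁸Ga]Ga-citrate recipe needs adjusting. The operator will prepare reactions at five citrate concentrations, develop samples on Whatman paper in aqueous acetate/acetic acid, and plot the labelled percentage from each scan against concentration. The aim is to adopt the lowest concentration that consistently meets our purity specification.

1. **Before preparing the series, run an eluate strip and a separate product strip.** Uncomplexed ⁶⁸Ga can give both an origin peak and a peak at the product position in this system. Reaction samples alone cannot show this, and it would make incomplete labelling look more complete, leading you to choose too little citrate.

2. **Use the bench's actual paper, buffer and spotting technique.** The behaviour is not the same in every lab, so someone else's result cannot stand in for yours.

3. **Inspect the eluate trace across the product region.** If no activity appears there, retain paper and go to step 6. Any activity there would be credited to labelling, so it requires steps 4 and 5.

4. **Replace the paper with iTLC-SG.** Prepare the developing solution from 1.36 g sodium acetate and 0.58 mL acetic acid in 100 mL water. This resolves free gallium, at roughly Rf 0.1, from the citrate complex, at roughly 0.9.

5. **Repeat both reference strips.** They confirm the separation in your hands and fix the dividing line, which belongs between the peaks at around Rf 0.5.

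6. **Measure all five reactions on the accepted system.** Use purity (%) = 100 × product counts / total strip counts. Keep values from any overlapping system off the plot, since the poorest reactions have the most free gallium to hide.

7. **To screen for colloid, add an iTLC-SG strip in acid-citrate-dextrose solution A.** Free and citrate-bound gallium both reach the front, so a signal at the origin suggests colloid, though complete detection has not been established.

8. **Select the recipe.** Repeat the lowest passing concentration to make sure it passes consistently. Adopt it if it does, and otherwise test the next concentration up.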